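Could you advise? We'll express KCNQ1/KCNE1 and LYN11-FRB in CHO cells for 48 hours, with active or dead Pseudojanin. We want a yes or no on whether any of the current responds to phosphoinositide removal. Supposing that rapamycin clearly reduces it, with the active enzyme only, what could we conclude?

Your baseline uses a nominally inactive condition, and those often keep enough activity to affect a sensitive readout. Glycoproteins treated to destroy their sugars, for instance, can still bind sugar receptors, possibly through resistant inner sugars. Pseudojanin itself can suppress most of this current before recruitment. Labs differ on that, so anyone measuring the extent of dependence should check uninduced current density against dead controls.

You, however, are asking only whether any current responds. Earlier depletion could hide a response, but a fall requiring both rapamycin and catalytic activity still demonstrates one. Compare your after/before ratios with the time-matched dead group as usual, and if they come out that way, answer yes.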